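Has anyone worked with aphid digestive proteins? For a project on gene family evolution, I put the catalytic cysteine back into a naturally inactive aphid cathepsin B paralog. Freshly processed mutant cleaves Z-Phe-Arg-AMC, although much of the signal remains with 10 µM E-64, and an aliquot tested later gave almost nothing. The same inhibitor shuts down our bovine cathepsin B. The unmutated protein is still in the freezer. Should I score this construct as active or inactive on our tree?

You can't score it until you run the unmutated protein beside it. Replacing the cysteine leaves every other substitution in place, so a revived enzyme may cut substrate while responding poorly to E-64. Your bovine control only shows that the inhibitor works. The fading signal could reflect self-digestion.

Prepare mutant and parent identically, and treat them with immobilized pepsin at pH 4 and room temperature. Take samples at, say, 0, 1, 2, 5, 10, and 30 minutes. Stop each with 10 µM pepstatin A, pellet the beads, and measure the initial rate straight away. Include a mock containing only pepsin.

Score it active if the rate repeatedly increases with processing and enzyme amount while parent and mock remain at background. Make sure a gel shows surviving, processed parent, because a destroyed control tells you nothing. If the parent cleaves similarly, suspect contamination. Confirm with a second preparation and a protein digest containing pepstatin.

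Little is known about how common this resistance is, so titrate E-64 and report that result separately.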